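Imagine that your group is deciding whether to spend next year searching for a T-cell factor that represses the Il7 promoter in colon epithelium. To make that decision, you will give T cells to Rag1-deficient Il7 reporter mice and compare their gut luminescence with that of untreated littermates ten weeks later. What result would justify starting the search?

Dimming alone would not justify it. Your search assumes repression within cells, and the camera only adds up photons. Transfer does reduce the glow, but it also thins the colon wall and nudges Il7/β-actin upward. Whether that increase reflects expression, cellular makeup or β-actin is still undecided, so qPCR cannot settle your premise either. Labs don't all agree, so test it yourselves: record light, relative mRNA and epithelial size as three results from the same mice on one day. Then try nascent Il7 RNA in sorted producers, an unproven but sensible next step, before you commit the year.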